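**Handbook: releasing samples for digestion**

To list the proteins in yeast stress granules, researchers break the cells and spin the granules down. A protein recruited under mild heat can vanish from this pellet, probably by detaching during lysis, even as standard markers stay put. It then appears to be recruited only by severe stress.

To measure protein displayed on bacteria, researchers add protease and see how much disappears. If the envelope leaks, internal protein disappears too and is counted as external. An anchored control can survive and conceal the problem, possibly because it is harder to reach.

Each assay disturbs what it should leave alone, while a resilient control suggests that all is well.

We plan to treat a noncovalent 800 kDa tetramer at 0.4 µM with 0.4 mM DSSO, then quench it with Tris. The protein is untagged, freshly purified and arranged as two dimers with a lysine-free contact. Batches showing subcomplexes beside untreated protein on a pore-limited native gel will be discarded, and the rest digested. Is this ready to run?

Here electrophoresis is the disturbing step, the dimer contact is at risk, and untreated tetramer is the resilient control. DSSO-treated complexes can split in the gel while remaining assembled in solution, so this rule could discard good batches.

Cross-linking can rescue the granule protein, but offers no such assurance here. It may instead weaken a contact that it cannot bridge, though that explanation is untested. Amend the plan as follows.

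1. Treat new subcomplex bands as provisional.
2. Compare treated and untreated protein by size-exclusion chromatography, at similar concentrations in physiological buffer. The resin must resolve 400, 800 and 1,600 kDa.
3. If elution matches, collect and digest the peak.
4. Otherwise keep well-resolved tetramer fractions, discarding the batch only if too little remains.
5. Do not add reagent merely because links between dimers are sparse. More DSSO cannot bridge a contact lacking suitable residues.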